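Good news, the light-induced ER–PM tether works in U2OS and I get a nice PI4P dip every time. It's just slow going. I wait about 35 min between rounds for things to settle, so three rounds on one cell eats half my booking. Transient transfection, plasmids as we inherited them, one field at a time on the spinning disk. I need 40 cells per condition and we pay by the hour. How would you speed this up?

I'd use the waiting time to image other cells. Save 8 to 10 positions, then stimulate and record each in turn while the others recover. With a four-minute recording and two or three cells per field, that's roughly 20 cells per lap. Space fields a millimetre or so apart, use focus lock, and check that stimulating one leaves the next untouched. Try 40x if the dip is still measurable.

Unless repeated responses are the question, do just one round per cell, since three rounds still count as one cell. Spread your 40 across at least three independent transfections, and keep repeats for a few cells to show reversibility.

Also get those inherited plasmids sequenced. A 35-minute reset would fit CRY2/CIBN, in which case iLID or eMags could cut the release half-time to a few minutes, though swapping only pays if you have many experiments ahead. If it's already iLID, look for high expression or unintended activation from 488 nm imaging or unfiltered brightfield. Dimmer cells and red light should help. Check the sequence for long rigid spacers too, such as EAAAR repeats, which make contacts clear more slowly and less completely. A shorter spacer may cut the wait, but a narrower gap can exclude proteins, so confirm you still get the PI4P dip.

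Before recloning, compare tether release with PI4P recovery in one cell. If the tether clears quickly and the lipid lags, a faster switch or shorter spacer won't help much, so shorten the stimulus instead. Checking transfection on a free microscope beforehand will save paid time too, provided you allow a dark recovery afterwards.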